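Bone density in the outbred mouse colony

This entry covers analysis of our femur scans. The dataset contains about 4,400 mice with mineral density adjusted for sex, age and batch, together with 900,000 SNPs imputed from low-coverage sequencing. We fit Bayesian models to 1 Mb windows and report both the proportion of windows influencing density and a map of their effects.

1. Thin evenly to about 50,000 SNPs, because a huge excess of markers over mice can make almost all windows appear influential.
2. Estimate the proportion with one common effect variance. Separate window variances can substitute for exclusion, stranding the estimate near its start.
3. Check widely separated starts and simulated traits with known proportions, because recovery in real mice is untested. If either check fails, thin further or report an assumed range.
4. Map with all SNPs, holding the proportion at the thinned posterior mean so that it cannot inflate.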